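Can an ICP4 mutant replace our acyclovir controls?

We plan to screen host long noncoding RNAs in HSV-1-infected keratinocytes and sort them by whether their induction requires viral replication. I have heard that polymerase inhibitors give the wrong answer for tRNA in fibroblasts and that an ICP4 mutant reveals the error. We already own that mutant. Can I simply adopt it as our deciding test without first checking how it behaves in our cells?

No, check it alongside acyclovir. In fibroblasts, this mutant induces tRNA without replicating while polymerase blocks prevent induction, but your keratinocyte transcripts may behave differently. It also makes severalfold less viral RNA than wild type and is deficient in early and late proteins, so a missing response cannot establish dependence.

Run mock, wild type, acyclovir and mutant together, measuring genomes and total viral RNA, with an extra, later harvest. Classify transcripts that survive either verified block as not requiring replication, and leave the others unresolved.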